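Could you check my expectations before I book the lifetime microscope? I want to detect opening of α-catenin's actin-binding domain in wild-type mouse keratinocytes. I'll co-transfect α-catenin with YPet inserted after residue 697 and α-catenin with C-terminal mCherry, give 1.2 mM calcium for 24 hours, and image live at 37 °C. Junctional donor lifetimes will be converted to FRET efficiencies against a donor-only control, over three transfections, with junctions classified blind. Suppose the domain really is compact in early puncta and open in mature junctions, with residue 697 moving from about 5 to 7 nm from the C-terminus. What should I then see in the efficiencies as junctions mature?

At first sight, opening should lengthen the donor lifetime and lower the efficiency. Taking a Förster radius of roughly 5.5 nm, a move from 5 to 7 nm would take an ideal pair from about 65% to about 20%.

But that calculation needs both fluorophores on the same molecule, and you are co-transfecting two separate constructs. Each YPet-labelled α-catenin has no mCherry on its own C-terminus, so the distance that changes is never measured.

Could you still get transfer between neighbours? Yes, where α-catenins dimerise or pack within roughly 10 nm, and here that would account for all of the FRET. It would depend on packing, the ratio of the two constructs and dilution by endogenous α-catenin. If mature junctions are more crowded, efficiency could even rise while the domain opens. The donor-only control and blind classification cannot turn that into a conformational measurement.

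So I would expect low, perhaps undetectable, efficiencies that vary with acceptor expression, with no reason for the predicted fall. Hold off booking until you have a single construct carrying both YPet after residue 697 and C-terminal mCherry. That sensor should show lower efficiency at mature junctions if your model is right. Keep the present co-transfection, at comparable junctional expression, as its control for transfer between molecules, because that is what this experiment measures.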